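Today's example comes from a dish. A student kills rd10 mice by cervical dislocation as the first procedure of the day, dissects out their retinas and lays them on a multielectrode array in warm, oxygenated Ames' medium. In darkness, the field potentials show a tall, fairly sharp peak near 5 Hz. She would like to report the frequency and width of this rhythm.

Should a slow, sharp peak worry us? In an anaesthetised mouse it might, because urethane drags the rd1 rhythm from 10-15 Hz down to about 7-8 Hz and makes it much narrower. But look at how she obtained her tissue. No anaesthetic ever reached it, and about 5 Hz is ordinary for rd10. So she proceeds as usual. She averages the spectra for each retina, fits log power with a background plus a Gaussian, and reports its mean and 2.355 times its standard deviation as the centre and width.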